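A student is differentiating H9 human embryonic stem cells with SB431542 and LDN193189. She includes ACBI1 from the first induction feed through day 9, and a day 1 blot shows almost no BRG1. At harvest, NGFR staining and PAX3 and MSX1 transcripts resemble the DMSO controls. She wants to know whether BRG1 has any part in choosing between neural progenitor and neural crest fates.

Endpoint markers record a decision made days earlier. Put induction at time zero, and suppose the decision depends on BRG1 from then until time T.

Drug added at time s removes BRG1 function at s + d, where d includes degradation and any chromatin lag. Washout at time w restores function at w + r. Covering the decision requires:

s ≤ −d and w ≥ T − r.

Because d is positive, starting at zero fails the first condition, and longer dosing cannot compensate. Her negative result therefore leaves the question open.

She should add 0.5 µM ACBI1 on day −1, verify BRG1 loss with OCT4 and NANOG retained on day 0, and dose through day 9 against DMSO. She should score dorsal transcripts and NGFR-positive cells lacking SOX2 and PAX6.

The two conditions need separate tests. She should move s across days 0–3 without washout, then fix s at day −1 and move w across days 0–3, confirming recovery.

The 24-hour lead has narrow support, so these series check it in her cells. SMARCA4 knockdown should confirm the target, since ACBI1 also removes SMARCA2 and PBRM1.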